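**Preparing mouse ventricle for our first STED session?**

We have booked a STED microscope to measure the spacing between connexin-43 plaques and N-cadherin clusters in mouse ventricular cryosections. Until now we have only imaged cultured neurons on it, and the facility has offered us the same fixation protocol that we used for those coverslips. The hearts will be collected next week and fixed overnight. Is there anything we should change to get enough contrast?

Check that protocol for acetic acid. Glyoxal recipes for cells contain it, but in heart even 0.8% can cut N-cadherin contrast severalfold, and finer optics cannot restore lost labeling.

Start with 1.5 mL of 40% glyoxal in 18.5 mL PBS, giving 3%, with no acid or ethanol. Perfuse with PBS and then fixative, and immerse overnight at 4°C. The evidence is limited, so first compare confocal peak-to-valley intensity ratios against hearts given 15-minute and overnight paraformaldehyde fixation. Test any additives separately, and take the best preparation to STED.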